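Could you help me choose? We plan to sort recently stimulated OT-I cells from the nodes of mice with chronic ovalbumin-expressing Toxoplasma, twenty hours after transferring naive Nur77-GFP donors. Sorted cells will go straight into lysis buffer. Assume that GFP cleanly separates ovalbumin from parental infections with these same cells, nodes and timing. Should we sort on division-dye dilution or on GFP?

Selecting cells by a proxy is risky when nobody knows whether it distinguishes stimulated cells from bystanders in that setting. Your plan recalls such a case: expanded donors, a week after transfer into these infections, can show equal GFP despite very different proliferation. The reason is unknown, and dilution relative to parental infection must decide there.

That error requires the reporter to read alike with and without antigen. Yours separates the two under exactly the conditions you will use, which is the test it needs to pass. Besides, naive cells will scarcely have begun dividing at twenty hours, so dye would miss your responders.

Sort on GFP in the ordinary way. Gate live donor CD8 cells, place the threshold above the parental-infection level, and collect the bright cells.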